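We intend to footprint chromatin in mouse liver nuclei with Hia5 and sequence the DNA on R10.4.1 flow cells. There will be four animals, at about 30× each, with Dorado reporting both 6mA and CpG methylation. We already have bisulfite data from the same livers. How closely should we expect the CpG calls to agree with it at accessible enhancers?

Best answer: The places you care about are those where your label will crowd the bases being measured. A pore senses several bases at once, so one modification can change the signal around another. A classifier may then go wrong, probably because it meets patterns unlike those it learned. Offering both outputs doesn't show that it copes with both marks together.

Accessible enhancers will collect plenty of 6mA, so any such weakness would be concentrated there, and could pass for an enhancer methylation pattern while genome-wide agreement looked fine. For R10 and Dorado this is only a suspicion, and I can't give you a size or direction.

The grounds for it come from R9.4.1 reads, where added 6mA costs Megalodon's all-context model much of its CpG accuracy. The remedy there is to call CpGs with Nanopolish or nanoHiMe, whose hidden Markov models tolerate it, and 6mA separately in roughly 50-bp windows. Don't assume those tools transfer to your chemistry. Instead, split amplified DNA four ways: untreated, M.SssI only, Hia5 only and both. Compare Dorado's CpG accuracy with and without 6mA, which should be similar if it copes. Then check correlations and mean signed differences against bisulfite, separately inside and outside the labelled regions.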